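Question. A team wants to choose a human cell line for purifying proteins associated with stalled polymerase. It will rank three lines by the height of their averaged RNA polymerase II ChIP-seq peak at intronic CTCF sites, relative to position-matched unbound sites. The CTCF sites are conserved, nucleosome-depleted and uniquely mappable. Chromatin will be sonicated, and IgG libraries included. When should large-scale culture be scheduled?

Model answer. The ranking compares places that differ physically in ways besides the one of interest. If such a difference contributes to the measurement, the winner may simply have the most of it. Bacterial surfactants ranked by halos on oil-misted agar illustrate this. A strain with a modest halo can have the most active extract, probably because halo width also rewards solubility.

Peak height is the halo here, and ease of DNA recovery is the solubility. Input alone can peak two- to threefold at these sites, probably because exposed chromatin fragments and is recovered more readily. Good mappability, flat IgG and flat unbound profiles do not exclude this. The team could spend weeks growing a line with no polymerase accumulation there.

Large-scale culture should wait for two checks. First, sequence each line's own input to a depth similar to its ChIP. Divide ChIP by input at CTCF and control sites, and compare the counts bin by bin with Fisher's exact test. Equal ratios mean no detectable enrichment. Second, for any line showing an excess, make sure that depleted input does not explain it, and seek a coincident sense-strand peak by GRO-seq, which measures nascent RNA. Exceeding input does not prove occupancy, so scale up only after that confirmation.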